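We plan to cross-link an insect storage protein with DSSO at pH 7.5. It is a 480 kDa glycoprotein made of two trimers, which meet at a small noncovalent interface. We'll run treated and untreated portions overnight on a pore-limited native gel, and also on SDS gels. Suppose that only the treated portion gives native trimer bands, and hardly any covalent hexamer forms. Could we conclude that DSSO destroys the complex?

**Best answer:** You would be inferring what is in the tube from what survives a lengthy separation. Marginal partnerships can give way along the route, leaving the impression that they were missing from the start. Something similar possibly happens in antibody mapping, where weakly binding fragments may leave their antigen during purification and so escape the microscope.

Your marginal partners are the trimers. The untreated lane shows only that the unmodified interface survives electrophoresis. Lysine modification might weaken it enough to fail there, so you could overestimate dissociation and bin usable hexamer. The evidence is thin and from another protein, so real dissociation remains possible.

You couldn't conclude it yet, then. A DSSO-treated complex can fall apart in a native gel and still be assembled in solution. Scarce covalent hexamer settles nothing either, as a small interface may lack bridgeable lysines. Put quenched and untreated samples through one size-exclusion column at similar concentrations in physiological buffer, with resolution from 240 to 960 kDa. If both elute as hexamer, collect and digest the treated peak. If trimers appear there too, salvage any well-resolved hexamer before considering disposal.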